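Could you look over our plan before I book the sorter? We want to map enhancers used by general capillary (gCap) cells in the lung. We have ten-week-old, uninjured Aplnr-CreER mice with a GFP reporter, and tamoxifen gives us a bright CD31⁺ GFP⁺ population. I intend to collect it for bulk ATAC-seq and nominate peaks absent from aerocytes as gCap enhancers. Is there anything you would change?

I would refine the sort, because an arterial or venous enhancer could also pass your test. Roughly 4% of cells labeled by this driver sit in arteries and veins, including large ones. That tissue estimate may miss the smallest vessels, and sort purity is unmeasured. Gpihbp1 cannot reassure you, since labeled venules express it too.

1. Use live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets as your parent population.
2. Try excluding CD157⁺ venous cells and keeping Kit-high cells, with boundaries set by fluorescence-minus-one controls. Both antibodies need validation for this purpose.
3. Before making ATAC libraries, collect RNA from the parent, retained and rejected fractions.
4. Measure Slc6a2 and Amigo2 for veins, Gja5 for arteries, and Aplnr for gCap cells. You want the first three depleted and Aplnr preserved. Changes in Bst1 and Kit are weak evidence because you sorted on their products.
5. Tighten the gates until depletion levels off or you have too few nuclei.

If the fractions will not separate, report the peaks as coming from gCap-enriched Aplnr-lineage endothelium, or move to single-cell profiling.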